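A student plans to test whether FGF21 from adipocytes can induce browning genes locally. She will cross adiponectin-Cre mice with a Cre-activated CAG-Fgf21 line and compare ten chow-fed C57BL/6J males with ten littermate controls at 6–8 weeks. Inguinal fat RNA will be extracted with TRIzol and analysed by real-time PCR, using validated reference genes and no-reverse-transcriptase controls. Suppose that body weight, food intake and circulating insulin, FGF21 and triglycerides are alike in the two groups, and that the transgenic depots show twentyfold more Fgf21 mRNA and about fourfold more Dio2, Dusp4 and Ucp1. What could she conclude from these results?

The main question is whether fat could make enough FGF21 to act locally without raising its blood concentration. Plasma FGF21 in fed mice is roughly 0.1–1 ng/mL, comes mostly from liver and turns over within about an hour. If fat normally supplies, for illustration, 1% of it, a twentyfold increase adds only about 20%, which is easily lost in normal variation. That secretion first enters roughly 0.1–0.2 mL of adipose interstitial fluid, compared with several millilitres of extracellular fluid overall. If escape from the tissue and systemic clearance take similar times, the local increment could be tens of times the circulating one. The two measurements are therefore compatible.

A small, undetected systemic rise might still act on the brain and increase sympathetic drive to fat. However, it would have to produce fourfold induction while staying within normal variation and leaving intake, weight, insulin and triglycerides unchanged. That is much less likely than action at the source, where adipocytes carry FGFR1c and β-klotho. The rise in Dusp4, an ERK feedback gene, also fits local receptor signalling, although it is not specific to FGF21.

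Inguinal Ucp1 varies severalfold with temperature, age and sampling position, so background variation could rival the effect in individual mice. With ten littermates per group and parallel increases in Dio2 and Dusp4, it is an unlikely explanation for the group difference. Fourfold is only about two PCR cycles, but that is readily resolved with the stated controls.

She can reasonably conclude that adipocyte FGF21 overexpression induces browning-associated genes in inguinal fat of these young males without a detectable rise in circulating FGF21, supporting an autocrine or paracrine action. The results do not establish increased heat production or the same role at endogenous expression levels. Deleting β-klotho in adipocytes would test whether they are the direct responders.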